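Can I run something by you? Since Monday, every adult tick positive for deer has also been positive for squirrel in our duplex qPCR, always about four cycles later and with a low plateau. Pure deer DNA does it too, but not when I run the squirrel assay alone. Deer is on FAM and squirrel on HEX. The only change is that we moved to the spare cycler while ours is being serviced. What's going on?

This is almost certainly FAM signal bleeding into the HEX channel because the spare cycler's dye calibration or colour compensation is missing or out of date. A small fraction of the deer signal gets read as squirrel, giving a low curve that crosses the threshold a fixed number of cycles later. The squirrel assay alone stays negative because there is no FAM to leak.

To confirm it, run deer DNA with only the deer primers and probe, reading both channels. Any HEX curve must then be optical. Include squirrel DNA alone and a mixture of deer with a little squirrel in the duplex, so you can check that real double positives survive the fix.

First check that the run template specifies the right dyes, particularly HEX versus VIC. Then recalibrate with pure dyes or apply a colour compensation file made on that machine. Some software lets you reanalyse existing runs afterwards, so keep the raw files. In the unlikely event that the deer-only reaction shows no HEX curve, remake the duplex from fresh stocks.

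If you can't recalibrate, run the assays in separate wells until your cycler returns. Hold the squirrel calls since Monday and retest those extracts with the squirrel assay alone, because simply raising the threshold could hide real weak positives. The deer calls should stand.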